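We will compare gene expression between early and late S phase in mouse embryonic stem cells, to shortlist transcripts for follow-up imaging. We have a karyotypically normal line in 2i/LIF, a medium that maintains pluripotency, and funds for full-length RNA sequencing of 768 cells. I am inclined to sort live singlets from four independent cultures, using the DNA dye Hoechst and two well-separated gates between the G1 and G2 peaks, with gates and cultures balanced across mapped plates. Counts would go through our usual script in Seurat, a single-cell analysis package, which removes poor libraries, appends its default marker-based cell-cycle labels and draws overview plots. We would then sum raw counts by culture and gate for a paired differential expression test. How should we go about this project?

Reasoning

Your comparison rests on whether DNA content separates early from late S phase, and in a karyotypically normal line it should. Two G1 cells stuck together would fall at the G2 peak, outside your gates, and singlet gating removes most such pairs anyway. Some G1 or G2 cells may spill into the neighboring gate, but these stem cells spend much of their cycle in S, so true S-phase cells should dominate. Hoechst exposure and sorting stress are shared by both gates, and balanced plates keep batch effects from posing as biology.

The Seurat labels could look alarming. Its default markers are human, and its scores are relative to expression in the supplied cells, so even a pure S-phase sample can receive G1 and G2/M labels. Filtering on those labels or regressing out the scores could remove the difference you want. Your script only appends them, though, and your test uses raw counts grouped by culture and sorted gate. They can miscolor an overview plot but have no route into your result.

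Late S cells are also larger and have replicated more genes. Library normalization removes a uniform rise in RNA, leaving changes in relative abundance, which are useful for choosing transcripts that stand out from general growth. Any expression difference caused by replication timing is still a real difference between the stages.

As for sensitivity, 768 cells across four cultures and two gates gives 96 per sample before filtering. Summing that many smooths much of the dropout and transcriptional bursting, while pairing removes baseline differences between cultures. Four pairs may miss subtle changes, but the larger, consistent ones are those you could most readily image.

I see no reason to change your plan, and I am fairly sure it will serve for a shortlist. Sort and process the cells as described, test the eight summed profiles with culture and gate in the model, and rank candidates by adjusted significance, effect size and abundance.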